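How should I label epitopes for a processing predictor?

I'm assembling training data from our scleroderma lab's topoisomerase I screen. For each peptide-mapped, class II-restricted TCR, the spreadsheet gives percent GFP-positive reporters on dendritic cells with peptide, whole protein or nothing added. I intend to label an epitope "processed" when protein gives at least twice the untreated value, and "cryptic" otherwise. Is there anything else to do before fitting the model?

Look at the raw untreated column first, because your rule could label readily presented epitopes as cryptic. Dendritic cells contain their own topoisomerase I. If they already display an epitope, its reporter fires untreated and extra protein changes little.

Leave high-baseline rows unlabeled and request two things. First, get HLA blockade versus isotype, at 10 µg/mL each, on untreated as well as protein-loaded cells. Second, get the same measurements on that donor's monocytes or PBMCs, where a lower baseline may expose the protein response.

Compute loaded minus untreated, and untreated isotype minus untreated blocked. Derive thresholds from replicates and an irrelevant TCR, then label as follows:

- Use "processed" for a blockable increase on any presenter.
- Flag a high, blockable baseline as "possibly endogenous" and consult the quieter presenters.
- Flag activity without presenters as tonic.
- Reserve "likely cryptic" for peptide-only responses with low baselines, where protein delivered as immune complexes activates another reporter.

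There is too little evidence to predict how many labels will change. Confirming "endogenous" takes knockdown and further donors sharing only the restricting allele, since blockade cannot identify the peptide.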